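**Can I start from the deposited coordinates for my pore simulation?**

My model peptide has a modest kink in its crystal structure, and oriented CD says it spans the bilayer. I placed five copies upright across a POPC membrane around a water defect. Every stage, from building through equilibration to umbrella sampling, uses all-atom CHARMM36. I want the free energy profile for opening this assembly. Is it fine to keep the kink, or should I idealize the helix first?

Keep the deposited coordinates and carry on. Overriding a kink is useful when pores are assembled in MARTINI 2, where secondary structure is an input. Labeling a residue as a turn there removes helical restraints, so peptides can enter the defect as U shapes and stay that way after backmapping.

You have no coarse-grained stage. Your peptides begin across the membrane, and the atomistic force field determines how much they bend.

Equilibrate, release any backbone restraints, and generate windows along your pore coordinate. Discard the initial relaxation, confirm that neighboring histograms overlap, and combine them with WHAM. Repeat from three independent setups and include a membrane without peptides. State that the profile describes five already inserted copies, since it leaves out the cost of getting them there.

Reports on pore preparation are mixed from lab to lab, and no recipe is assured for every peptide. Check that your tilt angles level off, that the copies remain spanning and that the replicas agree. An unchanging curve alone does not establish equilibrium.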